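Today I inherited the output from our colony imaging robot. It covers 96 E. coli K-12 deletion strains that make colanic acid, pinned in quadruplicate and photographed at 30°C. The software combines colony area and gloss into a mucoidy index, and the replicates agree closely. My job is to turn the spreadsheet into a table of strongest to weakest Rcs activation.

What does the camera actually see? It sees slime, which can depend mostly on how much polymer leaves the cells. A strongly activated strain that holds on to its capsule could land near the bottom, and it would do so in all four replicates. I can label this column as appearance, but activation is still unknown.

I should not follow up only the top scorers, since that would preserve the bias. Nor can I flip the list, because the idea that strong activation causes anchoring is unproven.

I need transcripts from every strain I intend to rank. I will use the same medium as broth at 30°C, take exponential and stationary samples, and measure *wza* and *rprA* by RT-qPCR. Each value gets normalized first to 16S rRNA and then to the parent.

Automated harvesting worries me too, because the robot would aspirate encapsulated cells that failed to settle. I will first spin 1 ml samples for 10 minutes at 3,300 × g and compare mid-depth turbidity with its initial value. If any remain cloudy, I will lyse whole cultures throughout.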